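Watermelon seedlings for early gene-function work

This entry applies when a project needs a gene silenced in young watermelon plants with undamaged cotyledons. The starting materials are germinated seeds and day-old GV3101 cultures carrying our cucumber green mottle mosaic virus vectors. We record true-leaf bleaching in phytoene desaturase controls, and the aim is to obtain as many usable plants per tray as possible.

1. Resuspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone to promote DNA transfer.
2. Dilute to OD600 0.4 (stock volume = final volume × 0.4 ÷ stock OD600). This matters most, because prolonged soaking at the leaf-infiltration density of 1.0 can leave most seedlings unsilenced.
3. Soak the seeds for one day, then sow. Omit vacuum, surfactant and antioxidants initially, since soaking can suffice.
4. Compare 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate, because watermelon's optimum is unconfirmed. Keep the density yielding the most usable silenced plants per seed.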